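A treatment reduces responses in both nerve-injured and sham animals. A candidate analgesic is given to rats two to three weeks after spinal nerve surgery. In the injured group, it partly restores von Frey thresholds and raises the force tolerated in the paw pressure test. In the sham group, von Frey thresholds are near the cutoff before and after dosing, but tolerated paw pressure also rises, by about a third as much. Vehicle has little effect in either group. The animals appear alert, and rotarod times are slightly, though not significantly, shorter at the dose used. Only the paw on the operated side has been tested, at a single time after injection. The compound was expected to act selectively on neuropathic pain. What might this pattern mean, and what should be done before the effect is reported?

The compound may have some general antinociceptive action, with a larger effect after nerve injury. The unchanged sham von Frey values do not establish selectivity, because they were already at the cutoff. Paw pressure had room to rise, and did.

Two alternatives deserve testing. Sham surgery with transverse process removal can leave hyperalgesia at two weeks despite normal von Frey thresholds, and the drug may be reversing it. This varies between labs, so check whether your undosed shams react more strongly than naive rats to filaments well above threshold. Mild sedation or weakness could also delay withdrawal, and a nonsignificant rotarod result does not exclude that.

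The quickest check of the drug is paw pressure on both sides in injured, sham and naive rats, before and after dosing. A rise in naive animals and opposite paws indicates a general effect. A rise confined to the operated side, returning a lowered threshold to its presurgical value, indicates relief of postoperative sensitivity.

Then run three doses plus vehicle, randomized and blinded, at about 30, 60, 120 and 240 minutes, adjusted to the compound's kinetics. Use electronic von Frey to avoid the ceiling, and test accelerating rotarod and open field activity at peak effect. A lower dose may prove selective. If shams are hyperalgesic, repeat at four weeks, when they may have recovered.

Report raw thresholds, including the sham effect, and test the surgery by treatment interaction directly. If that holds, the supportable claim is a greater effect in nerve-injured animals, with selectivity still unproven.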